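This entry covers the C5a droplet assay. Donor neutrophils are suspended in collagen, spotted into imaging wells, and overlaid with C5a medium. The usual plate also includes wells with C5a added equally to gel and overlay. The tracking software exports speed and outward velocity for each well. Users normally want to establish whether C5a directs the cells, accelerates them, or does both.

Judge direction against C5a-free and reversed wells, and reserve equal-addition wells for speed.

1. Subtract C5a-free outward velocity from overlay-only velocity. Equal-addition wells may retain a gradient, possibly through adsorption to collagen, so subtracting those can understate chemotaxis.
2. Confirm inward travel with C5a in the gel alone, because true guidance reverses with its source.
3. Subtract C5a-free speed from equal-addition speed, since this gain estimates chemokinesis.
4. Record any equal-addition drift separately. It is sparsely documented and its cause is unproven, so no standard correction applies.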